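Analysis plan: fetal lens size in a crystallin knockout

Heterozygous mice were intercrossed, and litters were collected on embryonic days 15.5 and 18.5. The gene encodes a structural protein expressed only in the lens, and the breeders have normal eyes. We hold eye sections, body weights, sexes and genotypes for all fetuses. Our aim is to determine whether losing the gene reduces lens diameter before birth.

Anything that affects a whole litter equally drops out of a comparison between littermates. This matters when a gene acts in the mother, uterus or placenta, as the thyroid hormone regulator Dio3 does. Wild-type littermates may then be abnormal themselves, and concurrent matings between wild types are needed to reveal it.

Our protein is confined to the lens and has no plausible route to alter the pregnancy or a neighboring fetus. We will therefore use wild-type littermates as the normal baseline, with no additional cross.

An observer blind to genotype will measure diameter in the central section of each lens and average the two eyes. For each collection day, we will fit a mixed model with genotype, sex and litter size as fixed effects and litter as a random effect. The primary estimate will be null minus wild type, with its 95% confidence interval. Heterozygote minus wild type will be secondary. We will also plot diameter against body weight to see whether small lenses simply belong to small fetuses.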